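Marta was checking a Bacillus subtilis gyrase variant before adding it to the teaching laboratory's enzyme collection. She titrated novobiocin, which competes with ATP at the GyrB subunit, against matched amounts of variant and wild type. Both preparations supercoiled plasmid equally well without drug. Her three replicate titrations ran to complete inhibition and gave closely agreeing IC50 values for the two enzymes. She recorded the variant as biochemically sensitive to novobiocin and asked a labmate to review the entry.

The entry is sound. A normal IC50 can mislead when the drug is a poison, such as a fluoroquinolone, because a variant may still be inhibited while forming very few trapped cleavage complexes. In that case, sensitivity also depends on the maximum amount of drug-induced cleavage. Novobiocin, however, acts by competing with ATP. It is a catalytic inhibitor, so loss of supercoiling is the relevant effect and there is no cleavage plateau to compare. Marta used equally active preparations and obtained complete, reproducible curves. Her IC50 comparison answers the question, and the entry can be filed.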